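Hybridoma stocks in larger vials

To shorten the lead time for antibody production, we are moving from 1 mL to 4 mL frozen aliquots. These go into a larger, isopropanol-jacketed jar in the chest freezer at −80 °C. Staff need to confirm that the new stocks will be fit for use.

Most people would accept the jar's stated rate and stain a sample the day after thawing. Both can mislead.

1. Log a probed vial containing 4 mL of freezing medium in the loaded jar, over about four runs. Similarly rated passive coolers can differ roughly threefold in cooling time.
2. Time the fall from −10 to −40 °C, because about 30 minutes corresponds to 1 °C/min. If it is much shorter, insulate and retest.
3. Compare growth, death and antibody output with unfrozen cells through 96 hours, since early staining misses delayed injury.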